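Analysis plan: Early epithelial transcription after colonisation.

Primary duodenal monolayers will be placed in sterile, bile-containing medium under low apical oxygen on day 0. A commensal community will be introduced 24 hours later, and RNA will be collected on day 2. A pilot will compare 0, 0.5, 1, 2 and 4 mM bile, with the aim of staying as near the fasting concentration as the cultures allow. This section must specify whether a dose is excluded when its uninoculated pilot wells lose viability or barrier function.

Exclude any dose at which the bile-only wells are unhealthy after 24 hours under low oxygen.

Such a rule would be inappropriate if bile and bacteria were introduced together. Low-oxygen duodenal monolayers can tolerate that combination even when each component is destructive alone, so the rule could discard a workable concentration. In this study, however, inoculation follows a whole day of sterile exposure. The bile-only wells reproduce exactly what every culture must survive before any bacteria arrive.

Each dose will be run in triplicate on one plate at the study's oxygen settings. At 24 hours, the live-cell fraction and Lucifer Yellow permeability will be compared with those of the 0 mM wells, using margins fixed beforehand. A dose must pass on both. Appearance will not count, because dead cells can remain as a continuous sheet. The 4 mM dose is likely to fail and will receive no exemption for being physiological.

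The highest passing dose will be carried forward to inoculation, with the usual viability and barrier checks on day 2.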